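Growth rewards any cell that sheds a costly load.

When a yeast CRISPR plasmid carries two copies of one promoter, large colonies tend to be poorly edited. Recombination between the copies probably discards editing machinery, freeing those cells from the expense of cutting and repair.

In human cultures given an editor with polyethylenimine, a toxic carrier, edited cells can become scarcer with passage, probably because lightly dosed neighbours outgrow them. In both cases, propagation changes what is being studied.

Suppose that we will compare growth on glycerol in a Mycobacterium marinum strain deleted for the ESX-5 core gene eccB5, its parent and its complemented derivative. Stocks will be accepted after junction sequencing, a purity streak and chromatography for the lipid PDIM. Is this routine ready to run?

Not yet, because recovering cells after a normally lethal change selects those that bypass it. Like the large yeast colony, this mutant may thrive for an unintended reason. A permeable outer membrane makes ESX-5 dispensable, so the deletion could look deceptively mild. Choosing smaller colonies is no remedy, since every survivor faced that selection.

Mutants can leak while still making PDIM, so add a functional test. Give triplicate lawns of all three strains discs containing 200 µg ampicillin and 25 µg clavulanic acid. Enlarged zones that persist after complementation has restored PE_PGRS protein secretion indicate a background defect. Credit eccB5 only with phenotypes that complementation reverses, and only in that background.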